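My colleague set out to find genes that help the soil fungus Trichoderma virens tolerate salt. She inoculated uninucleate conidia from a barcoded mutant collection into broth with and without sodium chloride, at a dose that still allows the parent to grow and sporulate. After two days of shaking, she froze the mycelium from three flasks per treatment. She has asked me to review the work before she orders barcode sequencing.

Most people would start with flasks too, as for yeast. However, mycelial replicates can be almost unrelated, correlating around 0.1, whereas conidia newly produced on agar can reach roughly 0.6. I recommend restarting on plates with and without salt, keeping an inoculum sample, and extracting DNA from each replicate's well-mixed spore crop. She should average log2(harvest/inoculum barcode proportion) by gene and accept only losses relative to both inoculum and unsalted plates, which screens out general sporulation failures. This advice has limited backing, so she should verify replicate agreement on a small batch.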